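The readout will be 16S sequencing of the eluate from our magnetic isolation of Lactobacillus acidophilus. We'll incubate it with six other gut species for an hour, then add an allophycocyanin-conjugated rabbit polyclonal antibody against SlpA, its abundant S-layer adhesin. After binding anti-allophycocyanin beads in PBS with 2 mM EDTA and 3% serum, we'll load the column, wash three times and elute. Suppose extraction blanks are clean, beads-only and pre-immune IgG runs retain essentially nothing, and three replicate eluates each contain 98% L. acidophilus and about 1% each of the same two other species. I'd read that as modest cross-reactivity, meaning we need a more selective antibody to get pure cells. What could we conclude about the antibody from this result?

Sequencing tells me whose DNA reached the eluate, which is a step removed from which cells the antibody bound. A species could get there by binding antibody, by sticking to the beads or column, or by riding on a captured L. acidophilus cell.

Clean blanks argue against reagent contamination. The empty beads-only and pre-immune runs argue against column trapping, poor washing and generic IgG binding. Seeing the same two species three times, with the other four absent, also makes random carryover unlikely. So their recovery is selective and depends on anti-SlpA, which fits cross-reactivity.

But those controls also retained no L. acidophilus, so they could never reveal anything attached to it. The species spend an hour together before labelling, and the target is coated in an adhesin. If it coaggregates with two partners, a perfectly specific antibody would bring down those same two every time, with all controls clean. Shed SlpA settling on their surfaces could do likewise.

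Would the buffer prevent this? EDTA disrupts contacts that need divalent cations, but S-layer adhesion need not depend on them, and serum blocking need not undo existing contacts. Washing removes free cells while attached ones can stay. Nor does the 1% figure help me, since either weak cross-reaction or occasional mixed clumps could produce it.

To separate these, I need the other species to meet the antibody without L. acidophilus present. Cross-reactive cells should still be captured, whereas passengers should disappear. I would need absolute recovery, because percentages from a nearly empty eluate mean little.

I conclude that the antibody recovers L. acidophilus at high purity, but that cross-reactivity has not been shown, and a replacement might give the same 98%. I would keep it and run the identical isolation on the six-species mixture without L. acidophilus, comparing recovery of the two species by qPCR with the full mixture. Similar recovery would justify a more selective antibody, while a fall to background would point to association with the target as the thing to fix.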